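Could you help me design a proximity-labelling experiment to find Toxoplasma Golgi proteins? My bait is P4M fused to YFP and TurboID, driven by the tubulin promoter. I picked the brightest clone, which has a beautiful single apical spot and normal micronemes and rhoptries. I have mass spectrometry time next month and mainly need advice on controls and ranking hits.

You chose the brightest clone of a very tight PtdIns4P binder, and it shows just one spot. That is how a probe-induced cluster of dense granule cargo vesicles looks, even when micronemes and rhoptries are fine. Labelling there could give you a reproducible list of stalled cargo that you would misreport as Golgi proteins.

Before preparing samples, stain GRA3 and TgSORTLR in your clone, untransfected parasites and a K568A version of the bait. Use GRA3 to score dispersed, clustered or absent granules, covering 50 or more vacuoles per line in each of three replicates. If cargo collects in the spot only with active P4M, replace the bait.

Rebuild it with GOLPH3 and an auxin degron, and pick clones under auxin. After washout, find an expression level and labelling window in which granules match untransfected cells and the bait overlaps TgSORTLR.

Then rank hits by enrichment over cytosolic TurboID expressed at a similar level. Call them candidate neighbours of Golgi and post-Golgi PtdIns4P membranes, and localise the best ones in bait-free parasites.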